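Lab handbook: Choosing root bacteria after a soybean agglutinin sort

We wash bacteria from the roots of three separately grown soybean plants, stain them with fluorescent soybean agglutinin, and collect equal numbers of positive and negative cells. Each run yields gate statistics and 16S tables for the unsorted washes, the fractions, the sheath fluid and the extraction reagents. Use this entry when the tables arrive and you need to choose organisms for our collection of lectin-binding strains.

1. Keep the unfiltered table at sequence-variant level. Deleting everything missing from the washes can remove binders that became detectable only through sorting. Merging by genus hides differences between relatives.

2. Build list A from variants detected in all three washes and above 0.1% in at least two. Calculate f × p / u per plant, where f is the proportion of positive events, p is relative abundance in the positive fraction, and u is relative abundance in the wash. Rank by the mean, and check that scores do not follow input abundance, which could signal bias.

3. Build list B from variants undetected in the washes but recurring in positive fractions, preferably from every plant. Give them no score, because a pseudocount would determine their rank.

4. Demote list B variants found at similar levels in either blank or in the negative fractions. Reagent DNA also recurs across samples, so recurrence means little without clean blanks.

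5. Retain the remaining variants even if they are known from skin or tap water. An intact cell that fell from someone's hand can still carry the sugar this lectin recognizes.

6. Culture candidates from both lists, including each species that an ambiguous variant matches, since only one may bind. Success rates for the two lists are not established, so record the outcomes for each.

7. Measure staining by flow cytometry at the sorting concentration and across a titration. Include unstained cells, plus an antibody-only tube if you use a detection antibody. Require staining to fall with 100 mM GalNAc, because signal that cannot be blocked counts as nonspecific.

8. Catalogue confirmed list B strains as binders detected only after sorting. Call them root residents only with independent evidence, such as targeted qPCR on the original material. Mark negative cultures as inconclusive, because surface glycans depend on strain and growth conditions.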